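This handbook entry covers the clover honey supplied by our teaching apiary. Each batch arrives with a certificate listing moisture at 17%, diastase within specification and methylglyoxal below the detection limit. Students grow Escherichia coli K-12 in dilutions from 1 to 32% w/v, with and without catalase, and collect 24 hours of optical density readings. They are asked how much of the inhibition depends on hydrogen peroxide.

Use the ordinary catalase comparison, and credit the inhibition it removes to peroxide. That reading can mislead in honeys rich in methylglyoxal (MGO), such as manuka, because catalase can also weaken inhibition by MGO itself. Those honeys need matched MGO controls with and without the enzyme. Our certificate shows no detectable MGO, so there is nothing to match.

1. Check that catalase clears a peroxide spike in the honey, since leftover peroxide would be counted as other activity.
2. Include untreated, catalase-only and sugar-only wells, so that enzyme and osmotic effects are visible.
3. Find when each well reaches 10% of the untreated maximum blank-corrected density, because final density hides delays. Exclude wells that never cross from subtraction.
4. Subtract the crossing time of broth with the same catalase treatment to obtain each delay. The peroxide share is (delay without catalase − delay with catalase)/delay without catalase.
5. If growth is all or nothing, compare minimum inhibitory concentrations with and without catalase, because such honeys may give little delay to measure.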